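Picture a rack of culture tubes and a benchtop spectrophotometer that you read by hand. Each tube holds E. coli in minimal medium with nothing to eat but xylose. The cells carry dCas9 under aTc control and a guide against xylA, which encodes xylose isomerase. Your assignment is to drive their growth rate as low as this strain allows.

Most of you would add aTc while inoculating. Yet that may hand the tube to the cells that silence xylA least. Instead, plot log absorbance, blank subtracted, and dose when the points first climb along a line. Your slowest rate can then be close to half what immediate dosing gives. Leave at least three doublings, because the old isomerase must be shared out among daughter cells. Read slopes from a few consecutive points, against an equally dense, induced non-targeting culture. This is no proven rule for every gene, so dose a companion tube at the start and compare.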